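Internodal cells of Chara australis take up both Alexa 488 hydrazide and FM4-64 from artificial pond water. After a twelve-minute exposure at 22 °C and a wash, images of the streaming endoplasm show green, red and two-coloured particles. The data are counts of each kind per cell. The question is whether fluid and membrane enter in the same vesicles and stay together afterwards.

The usual approach treats every green-only particle as evidence of separate trafficking. Its flaw is the assumption that both dyes were available at the membrane throughout the pulse, although the wall may retard them differently by size and charge.

Let p be the true fraction of fluid-containing endosomes that share the membrane marker's route, and let a be the fraction of those formed with enough FM4-64 present. Neglecting fusion, the observed overlap is p × a. Counts alone cannot separate these factors, so the experiment must bring a close to 1.

That requires diffusion to finish before budding starts. Cool the cells for ten minutes, then hold them on ice for 45 minutes in 2 mM Alexa 488 hydrazide plus 10 µM FM4-64. Wash ice-cold for ten minutes, confirm that no internal puncta have formed, and warm for about 40 minutes. Two-coloured particles divided by all Alexa-positive particles now approximates p.

Compare warm loading at that same chase. A large gain with cold points to staining or detection, although the wall's role is unconfirmed and some sorting remains possible. Persistent mismatch calls for longer cold loading and a check of detection limits.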